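You could easily discard an excellent inhibitor on the strength of one cell assay. An enzyme is tethered to a short-lived fluorescent protein and keeps it glowing by removing its disposal tags. Add inhibitor, and the glow barely fades. But a tightly tethered dead enzyme also keeps it glowing, possibly by shielding it.

Fly researchers face something similar. They overproduce an enzyme in clock cells, see activity shift between day and night, and assign the enzyme a function. Yet unrelated proteins can cause that shift, perhaps through the strain of making them.

In both cases, a specific activity is credited with what the surrounding arrangement can do without it.

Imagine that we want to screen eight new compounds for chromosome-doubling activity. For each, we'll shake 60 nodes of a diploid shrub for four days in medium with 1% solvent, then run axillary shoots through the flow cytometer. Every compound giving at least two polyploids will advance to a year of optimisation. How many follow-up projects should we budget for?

Before budgeting, look at what all eight treatments have in common. Our threshold assumes that the shared procedure scores zero. Those four days in swirling solvent correspond to the tether, or to the load of extra protein, although the biology is quite different. If they double even a few percent of shoots, most of our compounds could advance with no activity at all.

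As it happens, nodes shaken with solvent and no antimitotic can give tetraploid and mixed-ploidy axillary shoots. Stress may be responsible, and the evidence is thin, coming from one species. So add a ninth group of 60, with the same solvent, shaking and subcultures. Count its survivors, and put one shoot from each through the cytometer. Replace the two-polyploid rule with Fisher's exact test against that group, retest apparent hits at several concentrations, and budget only for those that beat the solvent again.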